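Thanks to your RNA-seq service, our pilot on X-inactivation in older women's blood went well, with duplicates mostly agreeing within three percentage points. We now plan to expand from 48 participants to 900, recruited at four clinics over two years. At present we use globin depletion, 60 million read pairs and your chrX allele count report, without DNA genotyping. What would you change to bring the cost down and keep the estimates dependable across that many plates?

I'd move to targeted RNA amplicon sequencing, provided the skew estimate is all you need. Most of your current reads contribute nothing to it.

1. Build a panel of about 100 to 150 common expressed SNPs in genes reliably subject to inactivation, excluding pseudoautosomal and escape genes. Aim for at least ten informative genes per woman, starting at 0.5 to 1 million reads each. Add enough SNPs to fit chromosomes 7 and 8 the same way as size-matched controls, since contamination or chimerism can mimic skew. Exclude samples where either reaches about 60:40, confirming that cutoff in your pilot reads and again on the panel.

2. Use unique molecular identifiers and a fixed input of DNase-treated RNA, around 100 ng. Precision depends on molecules counted, and 1,000 gives about three percentage points either way at 50:50. Globin depletion becomes unnecessary.

3. Genotype DNA at the same sites, or use an inexpensive array. With RNA alone, extremely skewed heterozygotes look homozygous, which matters particularly in older women.

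4. Validate on the 48 pilot samples first, checking agreement across the whole range. Use a beta-binomial model that allows for unknown phase, since averaging the larger allele fraction overstates skew near 50:50.

5. Put the same balanced and highly skewed reference RNAs on every plate, along with a blank, and use unique dual indexes. Aliquot enough for the whole study now. Repeat about 5% of samples from extraction on different plates, and investigate control shifts beyond three points.

6. Standardise collection with one stabilising tube type, and mix clinics, ages and collection dates across plates. Get a differential blood count at each draw, because skew can differ between myeloid and lymphoid cells and you can't collect that count later.

If you also want expression or escape discovery, keep RNA-seq with globin depletion and add genotyping and the same autosomal check. Downsample the pilot to 10, 20 and 30 million pairs, and choose the lowest depth that preserves your agreement and enough informative genes. I'd do that before ordering a panel, then compare quotes including development costs. The HUMARA methylation assay is cheaper still, but relies on one locus, so it serves better as a cross-check on a subset.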